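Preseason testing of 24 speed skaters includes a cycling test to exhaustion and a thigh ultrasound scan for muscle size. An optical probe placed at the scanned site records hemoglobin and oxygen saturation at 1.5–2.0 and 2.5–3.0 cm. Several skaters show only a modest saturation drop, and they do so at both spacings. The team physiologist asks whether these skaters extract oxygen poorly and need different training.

**1. Start by reading fat thickness from each scan and plotting the skater's drop against it. What should you look for?**

Look for smaller drops under thicker fat. For each spacing, fit drop = a + b × thickness, measuring from light pedaling to exhaustion, and give b's confidence interval. A negative b supports dilution, provided sex or fitness does not account for it. A flat fit in a small, uniformly lean squad leaves the question open.

**2. Why doesn't a modest drop at both spacings confirm poor extraction?**

Both sample fat, whose saturation moves relatively little with effort, so both can understate the muscle's change. Using the slope of log amplitude over distance cancels most of a thin pigment layer's effect, but leaves the effect of millimetres of fat.

**3. What else should be checked before anyone's training changes?**

Compare total hemoglobin as 100 × (long − short)/short. An excess at the longer spacing suggests layering, because muscle contains more hemoglobin than fat. If drops track thickness, compare skaters only after accounting for it. The fit cannot recover their true muscle values.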